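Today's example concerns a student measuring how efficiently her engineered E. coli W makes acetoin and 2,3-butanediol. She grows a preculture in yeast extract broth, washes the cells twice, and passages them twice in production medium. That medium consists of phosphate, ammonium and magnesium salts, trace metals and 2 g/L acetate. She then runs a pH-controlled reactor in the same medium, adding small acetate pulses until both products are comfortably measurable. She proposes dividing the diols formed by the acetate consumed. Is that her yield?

Look at the ingredient list: acetate is the only organic substrate in the reactor. The broth was left behind two washes and two passages ago.

Why would a specialist check that? At around 5 g/L, acetate can stall growth, and people often rescue the culture with several grams per litre of yeast extract. The cells may then make nearly the same amount of diol whether acetate is present or not. An acetate-free control uncovers the trouble, but curing it takes a new medium, usually a defined one with vitamins and about 0.9 g/L aspartate at the outset, ideally with a host missing ldhA and adhE.

Our student has no supplement to account for. Her strain grows unaided at the lower acetate concentration, and her products are measurable. She should keep her medium and calculate just as she proposed.

First, she multiplies each concentration by the liquid volume at that time, because feeding changes the volume.

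Second, she adds the masses of acetoin and butanediol together. Cells interconvert the two, so either one alone would mislead her. She takes the final total, adds whatever left in samples, and deducts what was present at inoculation.

Third, she works out acetate consumption. That is the initial mass plus every pulse, minus what remains and what was withdrawn. If she weighed out sodium acetate, she converts it to the mass of acetate itself.

Fourth, she divides grams of diol formed by grams of acetate consumed, and repeats the calculation for independent runs to show the spread.

Finally, she compares her answer with the theoretical maximum, about 0.37 grams per gram. She should be well below it, and anything above would send her back to her calibration and feed records. With that ordinary bookkeeping done, she can report the ratio as her yield on acetate.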